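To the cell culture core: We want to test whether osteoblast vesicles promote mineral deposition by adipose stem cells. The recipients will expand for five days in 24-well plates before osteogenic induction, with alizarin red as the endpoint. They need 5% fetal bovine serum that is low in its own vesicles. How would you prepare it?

Because every well will receive the treated serum, the treatment sets your baseline. Clearing one component from a complex supplement can carry off others, so that the controls become deprived cultures.

The method that looks best by particle removal, 100 kDa ultrafiltration, has this drawback. It discards most serum protein and much growth factor activity, and adipose stem cells can grow poorly in it at 5% while remaining viable. The cells can still mineralise, but your wells could reach induction underpopulated, so you would be testing the vesicles on growth-restricted cultures. Doubling the serum is not a dependable rescue.

We would use polyethylene glycol (PEG), which depletes comparably and spares about four times as much protein. Combine 40 mL serum with 10 mL sterile 50% w/v PEG 6000. After a night at 4°C, centrifuge at 1,500 × g for 30 minutes, then sterile-filter the supernatant for use at 5%.

This supports growth and osteogenic differentiation, though the evidence is slim. Up to 0.5% PEG remains in the medium, with unknown effects on vesicle uptake. Please include PEG-only wells, and compare day-five cell numbers with those in 4% untreated serum, the equivalent strength.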